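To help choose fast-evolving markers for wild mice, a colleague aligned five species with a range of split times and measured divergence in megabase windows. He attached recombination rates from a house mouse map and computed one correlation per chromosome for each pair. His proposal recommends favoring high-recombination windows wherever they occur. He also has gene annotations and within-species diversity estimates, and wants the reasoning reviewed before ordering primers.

The proposed rule could select slower windows across much of a chromosome. When the tips both recombine heavily and diverge quickly, they can produce a positive overall relationship even though the interior runs the other way. Labs disagree on how general this is, so he needs to check it in his mice.

He should first map divergence along each chromosome. Where the ends lift progressively with older splits, he should compare the divergence–recombination covariance for all windows with that for the central 50%, trying nearby cutoffs too. This presumes that the species broadly share recombination patterns and gene positions.

Next he should regress each covariance on split time. Half the slope estimates the covariance of substitution rate with recombination. Correlations obscure this because the spread of divergence also grows with time.

A negative, falling interior series would overturn his rule for interior markers and suggest purifying selection, without proving it. Ancestral population size is an unlikely explanation if the change dwarfs the diversity–recombination covariances in living mice. The proposal should show both analyses.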